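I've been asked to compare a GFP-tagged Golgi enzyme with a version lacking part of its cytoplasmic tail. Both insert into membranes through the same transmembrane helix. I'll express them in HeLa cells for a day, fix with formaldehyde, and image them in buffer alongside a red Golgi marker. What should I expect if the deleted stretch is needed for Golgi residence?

I'll be inferring location from preserved material, and preservation can favour one signal over another. In resin-embedded muscle, collagen's X-ray peaks can disappear for unknown reasons while filament peaks persist.

With peripheral proteins, weak targeting can look normal beside visibly dispersed mutants, probably because soluble molecules escape. Real targeting can vanish too. Reports vary, so for such proteins I'd check the organelle's share of fluorescence live before judging a domain.

My constructs, however, both span the bilayer. There is no soluble pool to lose, and a misdirected molecule simply sits in another membrane. I'll fix as planned. If the stretch is needed, I expect more signal in places such as the ER, endosomes or cell surface.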